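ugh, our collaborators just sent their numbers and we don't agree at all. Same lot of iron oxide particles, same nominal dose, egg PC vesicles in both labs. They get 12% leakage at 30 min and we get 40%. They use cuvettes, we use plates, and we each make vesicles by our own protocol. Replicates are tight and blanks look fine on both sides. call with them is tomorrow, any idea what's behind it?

My best bet is different lipid concentrations: at the same particle dose, the lab using less lipid has more particles per vesicle. Compare these on the call:

- Check final lipid concentration, whether it was measured, and vesicle preparation. Multilamellar vesicles release less, so agree on one extrusion protocol.
- Compare buffer, temperature, sonication and stirring. Aggregated iron oxide settles in wells but stays suspended in stirred cuvettes.
- Swap raw readings and calculations. Iron oxide absorbs light, usually more noticeably in cuvettes, so using a particle-free Triton reference understates leakage.

If you can today, run one mixture in both formats, lysing each with particles present. If the gap appears, it's the format. Otherwise, swap vesicles and buffer at matched lipid concentration and see whether the result follows them.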